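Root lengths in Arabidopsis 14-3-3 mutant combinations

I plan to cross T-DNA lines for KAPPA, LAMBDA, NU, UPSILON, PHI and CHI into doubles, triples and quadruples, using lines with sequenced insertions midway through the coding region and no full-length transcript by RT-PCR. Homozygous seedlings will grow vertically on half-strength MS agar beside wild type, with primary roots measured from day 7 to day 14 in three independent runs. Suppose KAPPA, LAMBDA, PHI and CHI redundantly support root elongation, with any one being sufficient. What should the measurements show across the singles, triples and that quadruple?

A root cell carrying one of these insertions may still transcribe the upstream exons, which a test for full-length RNA would miss. Any resulting protein would, however, have to replace an intact 14-3-3 to hide the phenotype. The phosphopeptide-binding groove is built from helices in both halves of the protein, so a product ending midway lacks essential binding surfaces and is probably unstable. Rescue is unlikely. Such a fragment might dimerise with intact isoforms, but it would have to accumulate substantially to impair them, which is also unlikely.

From germination onward, a seedling with any one of the four genes intact has, by the stated assumption, enough activity to sustain elongation. The quadruple lacks that support continuously, including throughout days 7 to 14, while experiencing the same agar and light as its wild-type neighbours.

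The singles, doubles and triples should therefore grow about like wild type, including all four triples drawn from KAPPA, LAMBDA, PHI and CHI. The kappa lambda phi chi quadruple should have shorter primary roots and slower elongation, with the gap widening over the week. Other quadruples involving nu or upsilon retain at least one sufficient gene and should look normal under this model.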